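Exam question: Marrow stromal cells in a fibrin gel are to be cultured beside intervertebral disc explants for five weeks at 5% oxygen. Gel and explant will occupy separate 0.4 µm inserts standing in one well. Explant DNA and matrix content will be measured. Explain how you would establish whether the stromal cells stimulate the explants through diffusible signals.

Model answer: The design asks a partition to contain migratory cells for a long period. Should containment fail, the signalling population becomes part of the sample. Stromal cells on an explant would raise its DNA and matrix, mimicking stimulation from afar.

Fibroblasts from collagen skin models can reach and cover specimens in a neighbouring 0.4 µm insert within about three weeks, by an unknown route. Even there laboratories disagree, so for marrow cells in fibrin this is a suspicion to be tested.

I would give the stromal cells a heritable fluorescent label, inspect weekly, and examine unrinsed explants and then sections for it, against source gel and unexposed explants. Labelled cells would demonstrate crossover. I would also treat separate explants with filtered conditioned medium, and claim contact independence only if the benefit appeared there or persisted in wells verified free of crossover.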